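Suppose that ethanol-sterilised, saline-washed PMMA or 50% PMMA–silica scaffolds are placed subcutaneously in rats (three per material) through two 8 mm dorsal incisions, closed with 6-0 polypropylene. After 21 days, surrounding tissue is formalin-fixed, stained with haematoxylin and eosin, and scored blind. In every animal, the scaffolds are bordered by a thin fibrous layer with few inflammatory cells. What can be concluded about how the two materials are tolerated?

The first thing I would check is whether the two groups differ in anything besides silica. Ethanol can swell PMMA, and a silica-filled scaffold may take up and release it differently, so the shared sterilisation need not leave identical residues. It could also extract leftover monomer unequally. For this to mislead you, though, one material would need to carry enough irritant to affect the tissue three weeks later. Saline washing removes much of the ethanol, the remainder clears quickly in the animal, and neither group shows the persistent inflammation that would need explaining. Any helpful extraction is simply part of preparing the material you tested.

The surgery is the other contribution to consider. Incisions and sutures cause their own reaction, and without a sham site you cannot say exactly how much fibrosis belongs to the implant. That would matter if a strong wound response were obscuring a difference between materials. Here, small incisions closed with fine polypropylene should be largely quiet by day 21, and the total response is already mild. Surgical background would add inflammation, so it cannot plausibly explain why you see so little. Your reading also rests on the tissue directly bordering each scaffold, and does not depend on subtracting that background.

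You can therefore conclude that both PMMA and 50% PMMA–silica, prepared this way, are well tolerated locally under rat skin at 21 days. A thin fibrous layer with few inflammatory cells is the usual mild foreign-body response to a fairly inert implant, and adding silica produced no evident worsening. With three rats per material, that means no obvious difference rather than demonstrated equivalence, and the finding applies to this site and time point, leaving long-term tolerance and performance in bone to be tested separately.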